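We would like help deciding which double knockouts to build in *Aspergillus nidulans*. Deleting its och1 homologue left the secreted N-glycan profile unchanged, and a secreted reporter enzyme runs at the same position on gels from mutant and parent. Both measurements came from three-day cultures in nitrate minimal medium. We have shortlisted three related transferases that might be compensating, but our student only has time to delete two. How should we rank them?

Before ranking them, find out whether there is anything to compensate for. If the parent makes no Och1 product in your medium, the deletion will look normal without any backup enzyme. Your gel shares that weakness. In *A. fumigatus*, these glycans are undetectable in minimal medium yet appear in Sabouraud broth, probably through altered expression. The trigger is unknown, so test this in your species.

Have the student put the gene back into the mutant under the constitutive *gpdA* promoter. Grow that strain, the mutant and the parent in minimal medium, Sabouraud and another rich broth. Sabouraud contains 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, at pH 5.6. Share each batch across strains and carry uninoculated broth through the preparation. Profile total secreted protein, looking well above Man9.

If parental peaks are absent from mutant and blank and return in the complement, the single deletion already has a phenotype. If only the complement gains peaks, search further for inducing conditions. If all three still match, verify expression, and then prioritise the related transferases expressed in those cultures.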